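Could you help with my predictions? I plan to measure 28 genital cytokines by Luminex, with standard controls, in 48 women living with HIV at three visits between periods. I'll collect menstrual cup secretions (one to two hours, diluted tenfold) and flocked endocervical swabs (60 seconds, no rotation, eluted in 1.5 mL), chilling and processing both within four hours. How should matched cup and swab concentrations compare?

Your elution buffer does more than release cytokines, because it also sets the swab's dilution. A flocked swab held still probably collects roughly 30 to 100 µL, so 1.5 mL dilutes it about 15- to 50-fold, against tenfold for the cup. Identical starting secretions would therefore read about 1.5 to 5 times higher from the cup.

The surfaces could also retain protein. The cup's polymer has little area relative to the protein-rich fluid it holds, so adsorption should be minor. Nylon flock and the mucus clinging to it may retain some cytokine, especially basic chemokines, which would widen the gap modestly.

The cup also holds secretions at body temperature for up to two hours, mixed with vaginal acid, proteases and leukocytes. Labile cytokines may fall and leukocyte products may rise, but reversing the overall difference would take losses of around half or more across the panel. That is unlikely for material already resident in this environment, and chilling slows further change. Individual cytokines concentrated in the endocervix could still favour the swab.

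I'd predict higher measured concentrations in cup samples for most cytokines, typically by roughly two- to fivefold, with fewer nondetects and positive correlations between matched samples, strongest for abundant analytes. Much of that gap will be dilution. If you multiply cup values by ten but leave swabs uncorrected, it will look tenfold larger, so weigh the swabs before and after collection if you want to compare native secretions.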